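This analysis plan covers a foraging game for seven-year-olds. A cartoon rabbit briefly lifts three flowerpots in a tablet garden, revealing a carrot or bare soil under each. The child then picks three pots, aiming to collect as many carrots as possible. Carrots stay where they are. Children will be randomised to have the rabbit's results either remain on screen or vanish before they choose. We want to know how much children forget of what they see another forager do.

The usual analysis would subtract one group's mean errors from the other's and call the difference forgetting. That treats a child who reproduces all three choices, empty pots included, as having lost track of locations she evidently retained. In timed grid searches, about one adult in seven habitually copies a hidden demonstration this way. That finding comes from adults, so we will check our children for it.

Demonstrations will contain zero, one, two and three carrots equally often. We will score skipped carrots and revisited empty pots separately. Before interpreting any difference, we will classify as a habitual copier each child who reproduces the entire demonstration on at least half the trials containing an empty pot.

We will compare copier proportions between groups given identical timing and instructions. If copiers are rare in both, we will average each error type without declaring the gap forgetting, since inaccurate copying escapes the count. If they are common in either, we will report them separately and keep them in the total, because their copying might itself reflect a memory limit.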